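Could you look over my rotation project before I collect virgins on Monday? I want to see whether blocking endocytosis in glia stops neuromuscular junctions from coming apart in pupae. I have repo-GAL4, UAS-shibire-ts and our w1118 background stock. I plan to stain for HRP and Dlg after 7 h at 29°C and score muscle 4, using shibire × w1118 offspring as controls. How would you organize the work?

Collect enough virgins for repo-GAL4 × w1118 as well, and start it on the same day as your other two crosses. The driver alone leaves half or more of those junctions in place under your conditions. Your planned control looks nearly normal, so you could get a striking difference that owes little to shibire.

Keep all three crosses at 18°C, move white pupae to 29°C, and dissect 7 h later. Have a labmate code the slides, with several animals per genotype.

Look at the controls first. Two similarly low values mean you can carry on, and two high values mean you should check your staging and scoring. If repo-GAL4/+ is clearly higher, shibire gets credit only for what it adds to that.

If that leaves hardly any room below 100%, take several time points through head eversion, logging it and gas bubble formation. Compare everything by stage if doing so removes the driver's excess. Failing that, backcrossing or another glial driver might help, but you must remeasure the baseline.

Plot both controls, and make shibire versus driver-only your main test.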